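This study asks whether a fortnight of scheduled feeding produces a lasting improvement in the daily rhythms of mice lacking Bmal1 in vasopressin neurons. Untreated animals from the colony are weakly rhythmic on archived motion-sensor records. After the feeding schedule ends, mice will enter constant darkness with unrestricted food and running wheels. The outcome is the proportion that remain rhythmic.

Treated mice will be compared with concurrent untreated mutants on wheels over 28 days of darkness. The archive is an unsuitable baseline, because this genotype usually retains weak home-cage rhythms but mostly loses running rhythms after about 10–20 days. Mixing assays could make treatment look harmful, and stopping early could suggest a false rescue.

Each animal will receive chi-square periodograms for weeks one and four, with the week-four fraction rhythmic as the primary endpoint. Because findings differ among laboratories, the analyst will verify whether our untreated mutants show this decline.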